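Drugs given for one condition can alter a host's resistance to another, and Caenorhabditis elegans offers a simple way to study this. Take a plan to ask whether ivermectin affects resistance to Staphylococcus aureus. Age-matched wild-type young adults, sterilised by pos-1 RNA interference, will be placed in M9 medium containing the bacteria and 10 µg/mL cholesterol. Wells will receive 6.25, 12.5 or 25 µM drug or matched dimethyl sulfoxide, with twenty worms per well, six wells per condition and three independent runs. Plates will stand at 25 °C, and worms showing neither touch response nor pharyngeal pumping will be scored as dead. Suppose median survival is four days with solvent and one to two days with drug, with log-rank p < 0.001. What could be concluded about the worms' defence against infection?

Your survival assay was developed for worms whose nerves and muscles work normally until they are close to death. It relies on a living worm moving when touched and pumping its pharynx, and on comparable feeding to deliver bacteria to the gut. Ivermectin removes those properties. It is a nematode drug that opens glutamate-gated chloride channels, stopping pumping at nanomolar concentrations and paralysing the body at somewhat higher ones. Your lowest dose, 6.25 µM, is roughly a hundred to a thousand times what is needed to inhibit pumping in wild-type worms.

The main risk is therefore that living, paralysed worms will meet both of your criteria for death. Pumping should cease within hours, and touch responses will weaken or disappear. Prolonged paralysis and starvation may also really kill them, independently of infection. To explain your result, these effects need only make half the worms unresponsive within one or two days, which is entirely expected at these doses. The small p value shows that the curves differ but cannot say why.

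Exposure is also unequal. Worms that cannot pump ingest very little S. aureus, so the treated animals may be less infected than the controls even as they appear to die sooner.

You could conclude nothing about defence against infection from this result, and the likeliest explanation is ivermectin's direct anthelmintic action. Running the same doses on harmless food bacteria should reproduce much of the apparent mortality, and a viability stain such as SYTOX would help to separate paralysis from death. To ask your original question, use the highly resistant avr-14; avr-15; glc-1 triple mutant, or doses low enough to preserve pumping and movement. In either case, confirm comparable bacterial intake and include uninfected, drug-treated worms.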